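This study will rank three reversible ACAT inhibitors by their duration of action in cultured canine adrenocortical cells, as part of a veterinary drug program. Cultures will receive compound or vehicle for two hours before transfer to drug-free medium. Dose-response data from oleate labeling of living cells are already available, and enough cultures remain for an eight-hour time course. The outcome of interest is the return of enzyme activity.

The primary endpoint will be ACAT activity in CHAPS lysates reconstituted into taurocholate–phosphatidylcholine micelles with saturating cholesterol and radiolabeled oleoyl-CoA. Recovery will equal 100 × treated activity ÷ time-matched vehicle activity, each blank-corrected and expressed per milligram of protein. Live-cell labeling will describe flux only, because cholesterol amassed around the inhibited enzyme produces an overshoot upon drug removal. A compound will be ranked only if its dose-dependent inhibition survives lysate preparation without washout. Values clearly above 100% will prompt checks of cholesterol saturation and ACAT abundance.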